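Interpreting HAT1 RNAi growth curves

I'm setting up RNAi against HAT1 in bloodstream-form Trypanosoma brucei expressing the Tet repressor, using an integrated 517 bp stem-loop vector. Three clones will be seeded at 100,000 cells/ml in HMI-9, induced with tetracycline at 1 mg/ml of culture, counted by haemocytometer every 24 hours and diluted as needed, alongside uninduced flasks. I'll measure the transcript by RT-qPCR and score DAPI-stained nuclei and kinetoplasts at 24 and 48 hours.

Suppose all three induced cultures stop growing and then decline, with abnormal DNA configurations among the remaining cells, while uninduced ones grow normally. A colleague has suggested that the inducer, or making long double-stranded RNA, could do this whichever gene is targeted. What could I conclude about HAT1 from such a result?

The induced flasks differ from the uninduced ones in three ways: they contain tetracycline, make double-stranded RNA and lose HAT1 transcript. Attributing the phenotype to HAT1 requires the first two to be harmless.

Long double-stranded RNA is unlikely to be the problem. Trypanosomes lack the interferon and PKR responses that make it toxic to mammalian cells, and hairpins against dispensable genes are routinely tolerated. A sequence search can check the 517 bp fragment for unintended targets.

The inducer would also be harmless at the usual 1 µg/ml, but the stated dose is 1 mg/ml of culture, a thousand times higher and roughly 2 mM. That is far above what bloodstream forms tolerate, and it can be expected to stop growth and kill them through mitochondrial and more general toxicity. If it comes from a typical ethanol stock, the solvent could be lethal too. Dying cells can show abnormal nuclear and kinetoplast configurations, so the DAPI scores would not establish specificity. All three clones would be poisoned alike, the uninduced flasks would look healthy, and RT-qPCR could confirm real knockdown without showing that it caused the deaths.

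As written, the result would support no conclusion about whether HAT1 is needed, because tetracycline toxicity would probably cause the decline whichever gene was targeted. Check whether 1 mg/ml is a unit slip or the stock concentration, and induce at a final 1 µg/ml. Include the parental Tet-repressor line with the same tetracycline and solvent, and ideally an irrelevant hairpin. If those controls grow normally while the HAT1 clones lose the transcript, arrest and decline, HAT1 is very likely required for bloodstream-form proliferation. Abnormal DNA configurations appearing before the decline would then suggest a role in nuclear replication or division.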